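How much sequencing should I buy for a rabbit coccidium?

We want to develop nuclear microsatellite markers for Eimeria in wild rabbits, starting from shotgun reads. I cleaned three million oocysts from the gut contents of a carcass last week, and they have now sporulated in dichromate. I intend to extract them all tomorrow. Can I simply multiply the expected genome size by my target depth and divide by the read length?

That calculation assumes every read comes from the parasite nucleus. Tomorrow's extract could be mostly rabbit and bacterial DNA, leaving you with poor coverage and markers from the wrong organism.

I would postpone extraction until about five weeks after collection, leaving the suspension unfrozen and shaking in 2% potassium dichromate near 21°C. Completed sporulation does not mean the sample is ready. The following weeks can improve coverage around tenfold, probably as stray DNA degrades, with no meaningful penalty in organellar reads.

This guidance comes from limited experience with chicken E. tenella, so verify it for your species. Take a small aliquot weekly, quantify a parasite nuclear target by qPCR, and divide copies by nanograms of input DNA. When that ratio flattens, wash the rest, optionally bleach, and extract after breaking with 0.5 mm glass beads.

If genome sizes are similar, your oocysts hold about 1.5 µg, so distrust a much higher yield. Finally, sequence shallowly and divide your original read estimate by the fraction attributable to the parasite nucleus. Even aged material can be far from pure.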